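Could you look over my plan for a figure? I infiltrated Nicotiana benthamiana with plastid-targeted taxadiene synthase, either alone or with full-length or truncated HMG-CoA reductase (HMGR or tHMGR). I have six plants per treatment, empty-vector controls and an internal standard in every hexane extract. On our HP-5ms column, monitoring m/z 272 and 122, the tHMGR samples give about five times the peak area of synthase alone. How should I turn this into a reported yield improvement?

Every plant that received tHMGR also received the synthase, so you have never seen what tHMGR makes alone. In this host, HMGR and especially tHMGR raise a native compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. It could explain your whole gain. Replicates, internal standards and empty vectors cannot reveal it, because the treatment creates it.

1. Infiltrate each reductase without synthase, alongside your existing groups.
2. Acquire full scans over m/z 30–300.
3. Overlay 272 and 122 with the host compound's extra ions, 218, 203, 175 and 147. Compare the leading edge's spectrum with a taxadiene reference and the reductase-only extract.
4. If both compounds appear, mix synthase-only and tHMGR-only extracts, and adjust the oven program or column until they separate.
5. Integrate taxadiene alone. Claim an improvement only if that peak grows, matches the full reference spectrum and is absent without synthase.

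If the peaks stay merged, report the effect as undetermined. Your synthase draws mainly on plastid precursors, so DXS is a more promising partner than cytosolic HMGR.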